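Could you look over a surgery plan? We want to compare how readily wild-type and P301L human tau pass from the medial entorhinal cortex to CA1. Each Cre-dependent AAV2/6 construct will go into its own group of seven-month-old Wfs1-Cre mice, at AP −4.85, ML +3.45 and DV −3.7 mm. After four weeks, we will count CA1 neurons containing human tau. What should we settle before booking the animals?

The number that stands out is DV −3.7. Wfs1-positive layer II neurons project to CA1, so the driver seems to guarantee your route. Yet at that depth, P301L tau goes to the dentate gyrus even in Wfs1-Cre mice, and CA1 labeling is weaker. At DV −3.3, CA1 labels strongly and the dentate is largely spared. This has not been established for wild-type tau, so each construct needs its own pilot.

1. Keep your AP and ML coordinates, and inject a few mice per construct at each depth, including a reporter. Use 700 nl at about 3.3 × 10^11 genome copies/ml.
2. At four weeks, stain for human tau with HT7, and for Wfs1 and reelin. Reelin marks the stellate neurons that project to the dentate.
3. Compare CA1 with the dentate. Expect P301L tau in the subiculum, cortex and thalamus even with good placement.
4. Run in situ hybridization for human MAPT mRNA. CA1 pyramidal neurons also express Cre, so any that take up virus can make their own tau. With dorsal P301L injections, expect mRNA in roughly one in twenty tau-positive CA1 cells. A fraction that small, alongside clear signal at the injection site, supports transfer for most cells, although the direct expressers remain in your counts.
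5. If the dentate is labeled, inspect the entorhinal source cells. If they are Wfs1-positive, see whether the injection landed too ventrally and, if so, correct it. If they are Wfs1-negative, check driver and vector specificity before further surgery.

Book the full comparison at DV −3.3 once both constructs show CA1 labeling, a largely spared dentate and few mRNA-positive CA1 cells. If only P301L passes, hold the wild-type arm until you understand its pattern.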